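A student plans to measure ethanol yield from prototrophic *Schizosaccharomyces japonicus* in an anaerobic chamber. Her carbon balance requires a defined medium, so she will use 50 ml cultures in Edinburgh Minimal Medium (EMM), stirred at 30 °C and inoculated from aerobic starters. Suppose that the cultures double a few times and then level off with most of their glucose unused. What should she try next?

She would have tested an organism in just one medium and one setup. A failure of that combination cannot show which member is responsible, and an initial burst proves little, since transferred cells can live on their stores. Here the early divisions could reflect lipids made in air, while the halt could be peculiar to EMM in her chamber. Concluding that the yeast requires oxygen would end a workable project.

In fact, *S. japonicus* grows anaerobically without added sterols, sometimes at roughly aerobic rates in EMM at 37 °C. Outcomes in EMM are inconsistent between laboratories, though the evidence for failure is thin. Its cause is untested, so she should not assume that warming will cure it.

She should pilot EMM at her working temperature beside yeast extract with supplements (YES), the positive control, and a tested defined alternative. This is yeast nitrogen base without amino acids, containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Each medium needs an aerobic flask and an anaerobic one, the latter seeded from an anaerobic preculture in that medium. If only anaerobic EMM fails, she should adopt the defined alternative, keeping its supplements and including them in her carbon balance.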